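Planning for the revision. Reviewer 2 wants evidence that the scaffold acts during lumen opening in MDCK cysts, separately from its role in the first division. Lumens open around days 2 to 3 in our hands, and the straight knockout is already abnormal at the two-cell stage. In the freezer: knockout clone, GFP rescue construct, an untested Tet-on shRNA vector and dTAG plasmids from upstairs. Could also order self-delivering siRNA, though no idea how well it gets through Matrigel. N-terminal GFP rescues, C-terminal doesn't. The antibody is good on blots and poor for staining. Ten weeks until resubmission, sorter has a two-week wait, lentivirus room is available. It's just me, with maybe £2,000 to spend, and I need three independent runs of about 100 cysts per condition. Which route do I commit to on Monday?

Commit to dTAG, with FKBP12(F36V) on the N terminus, expressed by lentivirus in your knockout. That end tolerates a tag, and degradation within hours lets you spare the first division. Both RNA approaches are probably too slow for this window.

Allow two weeks for cloning, two for transduction and antibiotic selection, and one for validation, leaving five for three overlapping runs and scoring. Use a pool infected at an MOI near 0.3 to avoid sorting. Confirm rescue, then try dTAG-13 and dTAGV-1 at 100 and 500 nM, blotting at 2, 6 and 24 hours. Check the winner on cysts recovered from Matrigel.

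Add degrader around 36 hours, after the first division but before opening, and score on day 4 using podocalyxin and actin. Compare with vehicle, degrader from plating, and treated parental cells. Fix a sister well at dosing to show that the apical initiation site had formed normally, which is the evidence Reviewer 2 needs most.

Order both compounds on Monday, and book a week five sorter slot in case uneven rescue forces you to isolate clones. Test the shRNA by blot in parental cells while you clone. If degradation fails, induce it around plating and document that protein persists through the first division.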